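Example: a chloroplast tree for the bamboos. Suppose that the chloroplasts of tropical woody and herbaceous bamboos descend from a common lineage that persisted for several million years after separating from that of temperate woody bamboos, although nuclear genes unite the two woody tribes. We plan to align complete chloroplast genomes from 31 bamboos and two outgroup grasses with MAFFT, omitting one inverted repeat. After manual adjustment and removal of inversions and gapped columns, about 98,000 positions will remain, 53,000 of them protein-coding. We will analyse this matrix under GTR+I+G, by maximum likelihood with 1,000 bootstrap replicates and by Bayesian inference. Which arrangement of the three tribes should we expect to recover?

The chloroplast genome is inherited essentially as one locus, so its tree follows chloroplast ancestry regardless of the nuclear history. At roughly 0.0005 to 0.001 substitutions per site per million years, several million years across 98,000 positions should leave a hundred or more changes on the shared branch. Faster evolution in herbaceous bamboos could draw them towards the outgroups, but divergence is low and the model allows for repeated substitutions, so convergence is unlikely to overwhelm that signal. Both analyses should therefore recover tropical woody and herbaceous bamboos as sisters, probably with strong support, and temperate woody bamboos as sister to that pair.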